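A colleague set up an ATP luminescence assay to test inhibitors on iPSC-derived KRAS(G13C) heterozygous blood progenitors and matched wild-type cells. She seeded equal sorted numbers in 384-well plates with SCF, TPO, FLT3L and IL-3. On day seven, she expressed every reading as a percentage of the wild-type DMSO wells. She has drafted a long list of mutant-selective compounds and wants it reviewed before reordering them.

The medium could have produced much of this list. With IL-3 present, untreated mutants tend to yield fewer cells than wild type, so even an inactive compound can look selective against a wild-type baseline. In SCF plus FLT3L, the mutants instead tend to have better survival and cycling.

She should first subtract background and recalculate each response as treated signal divided by vehicle signal from the same genotype and medium. Only differences that remain are candidates.

Next, she should grow untreated cells in SCF plus FLT3L with and without IL-3, alongside her cocktail. Other labs' experience is mixed, so she needs to establish the direction in her own independent differentiations. ATP also reflects metabolism, making bead counts necessary: cells = viable events × beads added / bead events. EdU and a death assay that retains dying cells can explain any gap. High BCL-xL in survivors would not establish a healthy mutant baseline.

Rich medium remains reasonable for screening, since poor viability makes lean cultures noisy. Her report should state whether mutants were already disadvantaged there.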